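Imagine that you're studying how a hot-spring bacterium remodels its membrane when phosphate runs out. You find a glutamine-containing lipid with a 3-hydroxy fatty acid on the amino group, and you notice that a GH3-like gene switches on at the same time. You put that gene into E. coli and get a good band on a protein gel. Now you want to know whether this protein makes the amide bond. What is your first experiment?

Many of you will say to extract the E. coli and look for the lipid. But what would a blank tell you? A working enzyme of this family can produce nothing you can detect in those cells. We suspect they lack free fatty acid, and if you feed them some, they turn it into acyl-CoA.

So break the cells open and provide the substrates yourself. Give the crude extract glutamine, 5–10 millimolar ATP, 10 millimolar magnesium chloride and fatty acid sonicated with Triton, all at pH 8. Start with an hour at 30 degrees, then extract for LC-MS. Your product's neutral mass is the fatty acid plus glutamine minus 18.011.

Which fatty acid? You'll reach for the hydroxy one, because you saw it in the membrane. Use it, but set up plain palmitate beside it. The plain acid can give a strong peak where the hydroxy acid gives almost none.

Believe the peak if empty-vector extract lacks it and it collapses without ATP, magnesium or fatty acid. And remember that this advice comes from one ornithine enzyme. Yours may differ, so try other chain lengths and, given its home, warmer incubations.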